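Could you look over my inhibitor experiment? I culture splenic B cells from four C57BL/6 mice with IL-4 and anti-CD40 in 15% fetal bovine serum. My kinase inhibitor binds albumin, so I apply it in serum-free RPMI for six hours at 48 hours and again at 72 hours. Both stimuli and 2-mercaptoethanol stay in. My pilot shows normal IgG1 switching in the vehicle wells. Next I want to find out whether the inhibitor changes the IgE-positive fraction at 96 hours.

A quick comparison would measure your inhibitor against an IgE baseline that is already depressed. Serum supplies glucocorticoids, which act directly on B cells to promote IgE switching. Two six-hour gaps lower IgE while barely affecting IgG1, so your pilot cannot validate the medium. The essential change is to replace the steroid during both gaps, which requires no protein.

1. Divide each mouse's cells among continuous serum, unsupplemented serum-free pulses, and pulses with several doses of corticosterone or dexamethasone. Center the doses on 100 ng/mL, which works but has not been optimized.

2. Match washes and solvent throughout. After 48 hours in 10 ng/mL IL-4 and 1 µg/mL anti-CD40, half those concentrations suffice during the pulses. Wash after each pulse and return the cells to serum medium with stimuli.

3. At 96 hours, remove receptor-bound IgE with 0.1% trypsin for one minute. Quench with cold serum, fix, permeabilize, and stain intracellularly for IgE and IgG1.

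4. Using IgE-positive percentages, calculate recovery as (supplemented − unsupplemented) / (continuous serum − unsupplemented). Pick the dose closest to one. Too much steroid can push IgE above baseline, and dexamethasone can also raise IgG1 slightly and favor plasmablast-like gene expression.

5. Check the cause by pulsing cells in complete medium with a nontoxic dose of the receptor antagonist mifepristone. IgE should drop while IgG1 holds. Dexamethasone should selectively increase epsilon germline transcripts.

6. Run inhibitor and vehicle with the same chosen steroid dose. If the mechanism matters, run both without steroid too. Glucocorticoids appear to reinforce CD40 signaling through NF-κB, and your compound could lower IgE by blocking that contribution, as IκB kinase inhibition does.

Avoid B-27 here. It contains corticosterone and restores IgE, but it also brings back the albumin you were trying to remove.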